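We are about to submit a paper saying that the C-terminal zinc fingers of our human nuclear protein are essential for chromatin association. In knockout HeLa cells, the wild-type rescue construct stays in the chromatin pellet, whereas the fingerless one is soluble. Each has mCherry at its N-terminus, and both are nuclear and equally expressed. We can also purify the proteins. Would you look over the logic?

So far, your claim holds only for N-terminal mCherry fusions. The fluorophore could be masking another DNA contact that becomes important only when the fingers are gone. Matched abundance and localization would not reveal that.

The deciding experiment is to move mCherry to the C-terminus of both constructs and fractionate again. Better still, express both untagged and blot for a retained epitope. Scan the sequence for likely DNA-binding patches first, so that you know what each placement might cover. If the fingerless protein returns to the pellet, "essential" has to go.

Then purify both without tags and measure affinity for 20, 40 and 60 bp duplexes, using about 1 nM labelled DNA with matched GC content and buffer. Compare KD(fingerless)/KD(wild-type) across lengths, since a domain can seem dispensable on short DNA yet matter on longer DNA. Check for lost oligomerization too.

Keep your wording only if binding fails throughout, and let untagged results settle disagreements. This artefact is possible, but its frequency has not been established.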